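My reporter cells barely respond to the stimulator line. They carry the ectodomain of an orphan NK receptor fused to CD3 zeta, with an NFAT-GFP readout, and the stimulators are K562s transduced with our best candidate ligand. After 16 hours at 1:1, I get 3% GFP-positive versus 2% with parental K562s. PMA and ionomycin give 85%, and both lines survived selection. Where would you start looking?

I would start with whether the chimera reaches the surface and signals. PMA and ionomycin bypass it, and surviving selection only proves drug resistance. For now, treat 3% versus 2% as negative.

Stain both lines without permeabilising, using specific antibodies or extracellular tags. In parallel, culture reporters overnight on wells coated with anti-receptor or anti-tag antibody at 5 to 10 µg/mL, alongside an isotype control and anti-CD3 if they express it.

If the chimera is absent or crosslinking does nothing, fix the construct. Check orientation especially, since lectin-like NK receptors are type II proteins and need zeta at the N-terminus. A native transmembrane segment with a charged residue may also need an adaptor, so swap it for a neutral one of the same topology. If the ligand is low, sort high expressers, and check whether it needs beta-2 microglobulin, peptide or another subunit.

If crosslinking works and ligand is plentiful, try 50,000 reporters with one, three and five times as many stimulators in round-bottomed wells, briefly spun together. Dye-label the K562s and gate them out, because they dilute your percentage and any GFP in their vector would confuse it.

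Should that stay flat, try plate-bound ligand-Fc, or stain the K562s with multimerised receptor. If both are negative, I would doubt the candidate and screen a cell line panel with your validated reporter.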